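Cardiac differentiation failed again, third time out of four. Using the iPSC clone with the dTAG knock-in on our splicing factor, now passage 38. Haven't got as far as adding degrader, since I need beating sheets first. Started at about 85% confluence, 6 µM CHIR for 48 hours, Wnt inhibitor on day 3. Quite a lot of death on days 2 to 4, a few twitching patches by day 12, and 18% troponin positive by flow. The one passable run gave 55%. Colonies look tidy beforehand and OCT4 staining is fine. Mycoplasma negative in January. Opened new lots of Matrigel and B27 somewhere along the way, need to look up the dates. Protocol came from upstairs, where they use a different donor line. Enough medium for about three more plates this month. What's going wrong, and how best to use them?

My best bet is that the borrowed CHIR dose is too harsh for this clone, given the early death. Starting density comes next, then the new lots, then the clone itself.

Plate one tests 3, 4, 5 and 6 µM for 48 hours at roughly 70% and 90% confluence, from counted cells. First I'll check lot dates, repeat the mycoplasma test and confirm that the early B27 is insulin-free.

Plate two takes the best condition and compares my Matrigel and B27 with working lots from upstairs, with their line and my parental as controls.

Plate three repeats the winner, aiming for over 70% troponin positive. If only my clone fails, I'll use an earlier passage or second clone instead, and check karyotype and tagged protein levels, since OCT4 reveals neither problem.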